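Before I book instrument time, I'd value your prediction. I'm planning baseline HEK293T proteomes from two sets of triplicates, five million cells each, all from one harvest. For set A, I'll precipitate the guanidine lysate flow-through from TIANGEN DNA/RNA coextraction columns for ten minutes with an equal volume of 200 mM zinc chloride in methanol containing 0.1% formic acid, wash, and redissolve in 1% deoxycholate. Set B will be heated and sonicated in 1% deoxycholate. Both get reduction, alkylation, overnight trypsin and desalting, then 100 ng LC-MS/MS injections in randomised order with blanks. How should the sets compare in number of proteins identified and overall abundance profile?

I picture a protein in set A meeting concentrated guanidine. Within seconds it unfolds and loses its partners, and proteases are disabled too. The cell has no time to mount a response, so the subsequent waits and transfers should barely change protein abundance. Hot deoxycholate stops things similarly in set B.

Over the next few minutes, my protein passes through the columns. Could it stay behind on silica or nucleic acid? To reshape the proteome, that would have to remove a large fraction of many proteins selectively. But guanidine dissociates even histones and ribosomal proteins from their nucleic acids, and these columns are designed to let protein through. I expect a few selective losses, too few to change the overall picture.

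Next it spends ten minutes in 100 mM zinc and about 50% methanol. Could residual guanidine keep it dissolved? The guanidine is now at least halved, while zinc bridging of exposed side chains and methanol both promote aggregation. Five million cells supply roughly 0.5 to 1 mg of protein, thousands of times one injection, so moderate general losses disappear when equal peptide amounts are loaded. After washing, my protein meets trypsin in the same detergent as its counterpart in B, and overnight digestion helps release any remaining aggregates.

I predict similar identification counts, roughly within 10%, with extensive overlap and strongly correlated abundances. A minority of very small, hydrophobic or barely detectable proteins may differ by preparation. I would book the time as planned.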